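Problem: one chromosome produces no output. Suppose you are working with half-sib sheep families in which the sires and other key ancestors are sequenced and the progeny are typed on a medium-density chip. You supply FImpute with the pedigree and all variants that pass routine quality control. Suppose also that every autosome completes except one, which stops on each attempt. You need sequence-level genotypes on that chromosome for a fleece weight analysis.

A few megabases can bring down an entire FImpute chromosome, and passing quality control does not clear them. With high-density genotypes on OAR 3.1, version 2.2 and no pedigree, cutting 70–74 Mb rescues chromosome 10. Your chip and pedigree settings differ, so establish whether a block is responsible before deleting anything.

1. Keep the inputs and settings of the intact run as your baseline.

2. Find a candidate. Phase the chromosome with Eagle, impute it with Minimac3, and look for a stretch that imputes poorly.

3. Repeat the FImpute job with only that stretch removed.

4. Restore it, and repeat the job with a block of the same number of variants removed elsewhere. This shows whether simply shrinking the job is enough.

5. If only step 3 completes, leave the candidate out and list its coordinates as unimputed. If both complete or neither does, look into memory, the input files and other regions.

6. Validate all the chromosomes, including those that gave no trouble. Take a fifth of the sequenced animals out of the reference, reduce them to chip markers, and impute them. Rotate through all five sets.

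7. Calculate the correlation between sequenced and imputed genotypes at each off-chip variant, and take means in consecutive 1-Mb bins. Mark bins that lag well behind the others, roughly those under 0.7.

Could a shortage of chip markers among crowded sequence variants be enough to stop the program? Probably not by itself, since regions with that imbalance can also run to completion. Marker counts therefore cannot tell you what to cut.

For the fleece weight analysis, exclude a block only if the paired reruns single it out. Keep the other weak regions, and show their bin accuracy beside any signal they contain.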